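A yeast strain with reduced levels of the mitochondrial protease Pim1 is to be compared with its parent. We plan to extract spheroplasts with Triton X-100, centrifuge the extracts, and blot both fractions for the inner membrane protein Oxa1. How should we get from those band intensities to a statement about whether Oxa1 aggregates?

Sonicate in the detergent before centrifuging, using eight 5-second pulses on ice. A gentle pellet contains whatever resists sonication plus whatever sonication would release, so it can overstate strong insolubility. In LONP1-depleted human cells, sonication reduces pelleted COX2 while CLPX and TID1 stay insoluble. That is unproven in yeast, so start here and confirm that a known aggregating protein still pellets.

The resistant share is then pellet/(pellet + supernatant), and subtracting the parent's share gives the excess. Call Oxa1 strongly insoluble only if that excess remains after sonication.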